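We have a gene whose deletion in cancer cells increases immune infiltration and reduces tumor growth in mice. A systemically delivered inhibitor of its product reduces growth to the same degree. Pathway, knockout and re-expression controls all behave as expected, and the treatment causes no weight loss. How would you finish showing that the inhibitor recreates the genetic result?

Smaller tumors can result from immune attack or from direct growth inhibition, and your controls fit either. Since the drug also reaches leukocytes, it might even lower infiltration while deletion raises it. Quantify CD45+ cells per milligram after roughly five treatment days. Then test each intervention against its control in immunocompetent and Rag2-deficient hosts, where any surviving benefit cannot require T or B cells. Claim equivalence only when infiltration shifts the same way and immune dependence agrees. Experience differs among groups, which is why you should check both in your system.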